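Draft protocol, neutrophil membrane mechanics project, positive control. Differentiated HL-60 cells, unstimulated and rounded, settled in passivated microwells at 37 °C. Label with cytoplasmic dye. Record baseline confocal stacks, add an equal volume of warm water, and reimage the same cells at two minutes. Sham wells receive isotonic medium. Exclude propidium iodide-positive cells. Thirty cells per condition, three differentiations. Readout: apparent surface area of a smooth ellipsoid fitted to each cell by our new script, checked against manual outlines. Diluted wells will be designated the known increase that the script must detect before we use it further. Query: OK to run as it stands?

Will the cells really get bigger? Equal water halves the osmolarity, and water enters within seconds to tens of seconds. Part of the cell does not swell, so I expect less than a doubling in volume. A rise of 40 to 70 percent would give roughly 25 to 40 percent more smooth surface. That adds over a micrometre to the diameter, which confocal imaging should resolve.

Could swelling happen and still be missed? Cells regulate their volume back down, but I would not expect that to finish within two minutes. They also swell by unfolding wrinkles, so true membrane area may hardly change. Does that matter here? No, your readout is the smooth envelope, which grows as the wrinkles open. The dye will dim with dilution, but the edge should stay visible.

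Could something else look like growth? Adding liquid might disturb or activate the cells, but the sham gets the same handling, and passivation limits spreading. Dying cells can balloon, but you exclude those that take up propidium iodide. The refractive index shift is too small to imitate this much swelling. A threshold artifact should show against the manual outlines.

Are the numbers enough? Thirty paired cells per condition across three differentiations should be ample for an effect this large. I am confident this is a sound positive control for apparent surface area. Run it as it stands.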